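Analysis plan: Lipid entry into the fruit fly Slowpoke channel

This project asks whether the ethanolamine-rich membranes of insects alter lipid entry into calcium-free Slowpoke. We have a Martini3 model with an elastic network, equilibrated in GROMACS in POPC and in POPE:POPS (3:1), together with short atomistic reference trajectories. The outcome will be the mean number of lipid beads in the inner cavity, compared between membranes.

Rationale. Slowpoke is a BK channel, and calcium-free BK usually dewets in atomistic simulations. Its coarse-grained pore can stay hydrated, possibly because the network restricts rearrangement. Comparing only the solvated systems could thus understate entry and suggest a composition effect that a dry pore lacks.

Design. We will cross membrane composition with hydration, wet or dry, holding everything else constant. Pure POPE will be added to separate charge from the change of neutral headgroup, giving six conditions.

Water exclusion. Dry systems will have their cavity water removed. Water alone will experience V = ½k(R − r)² when r < R, and no potential otherwise, with r measured from the centre of a pore-lining backbone ring. We will use a negative-radius spherical flat-bottomed restraint, with all water reference positions at that centre. Pilot runs starting from R = 1.1 nm will establish values of R and k that dry only the cavity. All six conditions will carry backbone restraints of about 1 kJ/mol/nm², and we will verify that the cavity remains aligned with the fixed sphere.

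Sampling and measurement. Each condition will comprise four independently built 10 µs replicas, whose means will supply the uncertainty. We will record water, headgroup beads, tail beads and distinct lipids in a cylinder 1 nm in radius, extending 2 nm to the cytoplasmic side of the innermost filter residue. Counts of beads, multiplied by about four, will be checked against atomistic waters and lipid heavy atoms. Sparse headgroups in a hydrated cavity will not qualify as block.

Reporting. Wet and dry composition contrasts will never be pooled. We will tentatively assign them to an intermediate and a fully closed state, respectively.

Limitations. The approach rests on limited evidence from one channel, so our network's hydration will be measured directly. We will infer neither dewetting frequency nor protein rearrangement from forced drying.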